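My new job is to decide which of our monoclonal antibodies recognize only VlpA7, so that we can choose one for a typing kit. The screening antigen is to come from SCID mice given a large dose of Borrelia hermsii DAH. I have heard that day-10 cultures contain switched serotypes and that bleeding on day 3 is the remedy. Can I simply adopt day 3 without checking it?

No, I need the check. Switching requires no antibody, and most day-10 cultures are mixed, so I could credit VlpA7 with binding that belongs to a variant. Day 3 types clean in immunocompetent mice, but my SCID harvest might not, particularly if the stock or outgrowth contributes variants. I will sequence the vmp expression locus from the inoculum and both bleeds, before and after culture, beside a known mixture. If only day 10 is mixed and early yield suffices, I will try day 3, typing each lot before screening antibodies.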